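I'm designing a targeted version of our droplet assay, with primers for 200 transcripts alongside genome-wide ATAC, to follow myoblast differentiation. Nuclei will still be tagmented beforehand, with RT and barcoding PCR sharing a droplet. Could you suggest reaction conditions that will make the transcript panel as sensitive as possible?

Plan around both libraries, since extra magnesium or RT time gains RNA but costs ATAC fraction of reads in peaks (FRiP).

Load a mix giving final concentrations of 4 mM MgCl₂, 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter. Hold RT at 42°C for 90 minutes.

In mouse fibroblasts on one platform, those additives keep FRiP near its 2 mM level with no RNA penalty. Your primers and cells differ, so check FRiP and UMIs against additive-free 2 and 4 mM controls. Start with both additives in.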